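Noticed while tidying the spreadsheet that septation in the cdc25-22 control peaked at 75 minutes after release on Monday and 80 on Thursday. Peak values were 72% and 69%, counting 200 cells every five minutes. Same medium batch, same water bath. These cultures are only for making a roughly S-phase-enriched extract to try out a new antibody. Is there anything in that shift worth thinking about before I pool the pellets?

No, go ahead and pool them. Five minutes is a single sampling interval, and that much variation between cdc25-22 releases is normal. With 200 cells, each peak value has a standard error of about three percentage points, so 72% and 69% are indistinguishable, and both show good synchrony.

S phase roughly coincides with septation in fission yeast, so pellets collected around either peak will suit your antibody test. Keep them frozen until you combine them in cold lysis buffer, then aliquot the extract so you can try several antibody dilutions without refreezing. If you have asynchronous extract handy, run an equal amount alongside to see whether the signal is enriched in S phase.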